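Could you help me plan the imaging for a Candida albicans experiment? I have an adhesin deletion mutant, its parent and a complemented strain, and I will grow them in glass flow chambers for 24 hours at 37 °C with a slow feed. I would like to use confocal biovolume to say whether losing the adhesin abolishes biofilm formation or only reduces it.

Image the same marked fields before and after a flush that is identical for every strain. A single unflushed image could count settled cells as biofilm, making a severe defect look mild. A single flushed image could miss a weakly held biofilm and make the defect look complete.

The reason for asking comes from bacteria. Some mutants lacking the stress signal (p)ppGpp leave only residual aggregates in flushed three-day plastic flow cells, and it remains unsettled whether these are loose cells or fragile biofilm. That does not predict what your yeast will do on glass, but you can find out in the chambers you already intend to run.

1. Verify that the mutant grows in suspension in the same medium and that your complemented strain forms biofilm again.

2. Introduce a biomass stain and a viability stain validated for Candida without raising the flow. Note dead cells and cell shape, but judge attachment by movement. Hyphae are a normal part of Candida biofilms.

3. Save several positions per chamber. At the feed rate, acquire a short time-lapse and a z-stack at each, and list drifting cells as unattached.

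4. Choose a flow well above the feed rate that leaves the parent's architecture intact. Apply it to all chambers for the same time, and record both the ml/h and the duration.

5. Return to the saved positions and repeat the stacks with unchanged settings. Describe stationary clumps that have gone as easily dislodged, since you cannot tell whether they were resting on the glass or weakly bound.

6. Divide mutant biovolume by parent biovolume for each set. A nearly unchanged ratio lets you omit the flush next time, while a drop means that both ratios belong in the paper.

If mutant material stays on the glass throughout, call the biofilm reduced. If it all washes off, report that the mutant leaves nothing that withstands your stated flow, and keep "abolished" out of the claim.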